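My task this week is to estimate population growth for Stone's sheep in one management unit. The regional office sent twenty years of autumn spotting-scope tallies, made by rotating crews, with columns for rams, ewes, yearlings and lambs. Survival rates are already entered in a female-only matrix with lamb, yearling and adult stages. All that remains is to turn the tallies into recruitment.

I cannot trust lambs per ewe, even with a yearling column, because crews often record a varying share of both yearling sexes as ewes. That understates recruitment. I will use R = lambs / (ewes + all yearlings), then undo the dilution: female lambs = 0.5 × R × (adult females + 2 × yearling females), all at the same census. Yearlings do not breed, but counting the females twice rebuilds my denominator, assuming crews encounter both sexes equally. The doubled entry goes in the lamb column, since surviving lambs are next autumn's yearlings.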